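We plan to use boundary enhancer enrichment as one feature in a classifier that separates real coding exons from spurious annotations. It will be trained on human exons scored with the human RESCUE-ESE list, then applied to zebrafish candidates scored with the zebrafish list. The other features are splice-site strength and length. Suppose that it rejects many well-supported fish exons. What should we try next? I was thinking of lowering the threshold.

Look first at the input that keeps its name but changes its definition between training and use. Where a quantity rests on a different prediction for each population, an oddity of one prediction can make normal members of that population seem abnormal.

Your classifier will learn that real exons have enhancer-rich edges. The zebrafish hexamers, however, are mostly C-rich and A-poor, and favour amino acids that thin out towards fish exon edges, even though those edges closely resemble mammalian ones. Real exons will probably score too low. A looser threshold would admit spurious exons without repairing the feature. Why the list is so unusual is unsettled: it might reflect an early assembly, or real enhancers for weak splice sites.

A species' own list has to earn its place, so test both before scoring any candidates. Separate shared from species-specific hexamers, and compare their composition with coding sequence and verified enhancers. Using trusted exons, calculate how each amino acid's frequency changes over codons 2 to 34 from the boundary. Rank-correlate these slopes with representation in the list. Expect roughly −0.5 for human, and the wrong sign for zebrafish.

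Then run that correlation for the human list and the 34 shared hexamers against the fish slopes. Retrain with each set that passes, using it in both species, and check on held-out fish exons whether the false rejections actually fall.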